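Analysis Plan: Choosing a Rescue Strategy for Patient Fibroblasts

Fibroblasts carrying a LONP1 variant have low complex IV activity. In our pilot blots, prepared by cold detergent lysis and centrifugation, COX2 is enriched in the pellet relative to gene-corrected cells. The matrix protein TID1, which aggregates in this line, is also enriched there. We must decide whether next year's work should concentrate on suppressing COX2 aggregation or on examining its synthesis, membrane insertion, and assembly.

The decision will rest on the COX2 that remains insoluble when lysates are sonicated before centrifugation. The pilot establishes only reduced extractability, because mild detergent can leave a membrane protein in material that sediments yet disperses easily. Repeating it would preserve that ambiguity.

Preparation. We will extract both lines at 2 mg/mL protein for 30 minutes on ice in buffered saline containing protease inhibitors and 1.5% dodecyl maltoside. After reserving input, we will divide each lysate. One half will remain on ice, and the other will receive eight 5-second sonication pulses on ice, without warming or foaming. Sonication of pellets in denaturant will not count, since the fractions have already been separated by then.

Calibration. Acceptable power must leave TID1 in the patient pellet while SOD2 and unaffected VDAC are extracted. If the setting is uncertain, we will add pulses until the insoluble share of COX2 plateaus with those controls intact.

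Fractionation. All halves will be spun at 20,000 × g for 15 minutes at 4°C, and supernatants retained. Pellets will be washed twice with PBS and mixed vigorously for an hour in their original lysate volume of buffered 8 M urea with 1% SDS.

Quantification. We will blot equal volumes, verify that the fractions sum to the input, and calculate pellet/(pellet + supernatant). Total COX2 will be reported separately.

Decision. If the patient excess survives sonication, we will pursue aggregation suppression. If it is released while TID1 remains, we will describe COX2 as detergent-insoluble but sonication-sensitive and examine synthesis, insertion, and assembly first.

Limitations. Release would neither prove native folding nor exclude weak aggregates, so unsonicated values will also be presented. This behavior has been characterized for very few proteins, and we will therefore measure it in each line without applying any correction factor to the pilot.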